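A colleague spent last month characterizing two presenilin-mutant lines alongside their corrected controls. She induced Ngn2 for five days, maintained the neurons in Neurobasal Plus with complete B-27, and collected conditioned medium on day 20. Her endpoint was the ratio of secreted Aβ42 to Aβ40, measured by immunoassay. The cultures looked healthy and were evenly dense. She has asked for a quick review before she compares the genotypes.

Her comparison can go ahead. Complete B-27 is a concern when the question involves respiration or oxidative stress, because its antioxidants may conceal a mutant's loss of spare capacity. That work calls for B-27 minus antioxidants from day 5, with a side-by-side check of both media, since laboratories report mixed results. She is measuring amyloid secretion, however, which reflects how γ-secretase cuts its substrate and can be assessed in complete medium. She should confirm that both peptides fall within their standard curves, then compare each mutant's ratio with that of its corrected partner.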